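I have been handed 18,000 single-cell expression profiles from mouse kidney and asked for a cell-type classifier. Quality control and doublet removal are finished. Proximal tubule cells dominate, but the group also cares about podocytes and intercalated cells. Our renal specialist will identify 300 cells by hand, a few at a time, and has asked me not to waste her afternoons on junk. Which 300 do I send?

My first thought is to send moderately uncertain cells, around the 75th percentile, sparing her the strangest profiles. But on cleaned data, that tends to train a worse classifier than random picking. Perhaps the band misses the hard boundaries while also sacrificing breadth, though that explanation is untested. She should get the most uncertain cells, and I can reject junk individually.

I will start with 20 cells, cycling through the expected types and taking the remaining cell with the highest mean marker expression for each. Once she labels those, I will fit a random forest on 20 principal components and score every unlabeled cell by the entropy of its class probabilities, H = −Σ p log₂ p. She labels the top ten, I refit, and we repeat until we reach 300.

I must tally types as we go, since an unlabeled tubule segment resembling its neighbor might never look uncertain. To size the gain, I can compare held-out balanced accuracy against random picking on annotated kidney data, using equal budgets and ten splits.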